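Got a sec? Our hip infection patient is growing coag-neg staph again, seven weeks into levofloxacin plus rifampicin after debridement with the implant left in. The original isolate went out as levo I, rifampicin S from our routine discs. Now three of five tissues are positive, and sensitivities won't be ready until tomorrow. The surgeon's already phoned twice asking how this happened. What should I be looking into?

My best bet is the same strain, now resistant to rifampicin and quite possibly levofloxacin. Rifampicin resistance takes one mutation and is readily selected in residual biofilm if the partner drug falls short. The original I isn't itself an error: under EUCAST it's the best levofloxacin result staphylococci normally get, and means susceptible at high exposure.

So check the treatment first. Was levofloxacin given at 750 mg daily or 500 mg twice daily, allowing for renal function, or did someone read I as a reason to stop it? Ask about missed doses and iron, calcium, zinc or antacids, which block absorption. Also find out whether rifampicin began while the wound was draining, and whether the head and liner were exchanged.

Next is resistance missed originally, since these infections are often mixed and a single colony may have been tested. Pull the species, zones and that day's QC, and see whether levofloxacin was measured or inferred from norfloxacin. That screen is usually right, but S. pettenkoferi gives such large zones that a resistant isolate can pass the 17 mm cutoff with QC in range, leaving rifampicin effectively on its own. In that species, a zone under about 30 mm is suspicious, though that's an unvalidated guide and the MIC decides. The other possibilities are a new strain introduced at surgery or through the wound, and susceptible organisms surviving on the implant. Contamination is unlikely if all three tissues match.

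Today, get MALDI-TOF on every colony type from each tissue, including small colonies, and revive and identify the original. Test old and new side by side, with levofloxacin and rifampicin MICs, adding vancomycin, daptomycin, linezolid, tetracycline and co-trimoxazole. A different species means new or missed infection. An original that retests resistant points to our testing or the screen's limits, while a susceptible original with a matching, resistant successor suggests selection on treatment. If both are susceptible, think biofilm or poor exposure. Sequencing can settle relatedness.

I'd tell the surgeon: "This looks like real treatment failure, possibly from resistance emerging on therapy. We're rechecking the original and will know more tomorrow." Get the infection team involved today about stopping both drugs and covering with intravenous vancomycin, because the implant will probably need exchanging.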